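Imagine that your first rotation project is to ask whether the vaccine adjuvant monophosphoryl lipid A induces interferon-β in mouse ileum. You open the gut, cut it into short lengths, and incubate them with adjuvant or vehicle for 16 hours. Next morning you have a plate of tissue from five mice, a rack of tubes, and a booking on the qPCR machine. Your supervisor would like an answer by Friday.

Before you touch the aspirator, look at the debris in those wells. It includes villi that came loose overnight, complete with epithelium and immune cells, and it may be the only place you can detect induction. The stripped wall will give you respectable RNA and reference values, so neither will alert you to the loss.

Make two samples from every well. Working on ice, rinse the tissue and homogenize it alone. Gather the medium, tissue rinse, and well rinse with a wide-bore tip, centrifuge cold at around 500 × g for five minutes, and lyse that pellet promptly. The setting is provisional, so inspect a spare pellet for villi. Keep the samples apart, or transcripts from the wall will dilute the change.

Compare like with like, too. Villi from lengths bearing a Peyer's patch may respond more, so each treated length needs a control of the same type from the same mouse. Subtract reference Cq from target Cq, subtract the control's difference from the treated difference, and calculate 2^−ΔΔCq for each fraction. Your sample size is five.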